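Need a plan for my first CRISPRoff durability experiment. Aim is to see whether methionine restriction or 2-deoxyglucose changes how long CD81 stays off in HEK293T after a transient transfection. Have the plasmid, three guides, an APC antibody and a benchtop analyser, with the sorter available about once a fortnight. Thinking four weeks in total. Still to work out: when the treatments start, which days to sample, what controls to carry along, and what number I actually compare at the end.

I'd silence first, sort once and start the treatments around day 10, when most of the editor has gone. That separates effects on maintenance from effects on establishment.

1. Beforehand, titrate the antibody and run a week's dose pilot. Try 10, 20 and 50 µM methionine (standard DMEM has 200 µM) and 1, 2.5 and 5 mM 2-deoxyglucose. Choose doses that slow growth modestly with good viability. Use methionine-free DMEM with dialysed serum throughout, adding back full methionine for the other arms.
2. On day 0, transfect six-well plates with about 2.5 µg total DNA per well. Use the best guide from a pilot, or pool all three, and aim for three independent transfections.
3. Time this so that your sorter slot falls on day 2 or 3, and collect cells positive for the editor's marker, usually BFP. If transfection is efficient, you could instead sort CD81-negative cells around day 10, which gives a cleaner starting population.
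4. On day 10, confirm that BFP is gone, measure baseline CD81 and split each replicate into control, low methionine and 2-deoxyglucose arms.
5. Sample on days 14, 17, 21, 24 and 28, collecting at least 10,000 live single cells. Refresh the medium every two days and count cells at each passage.
6. Carry non-targeting guide cells in every medium, since the treatments could alter CD81 staining themselves. Include unstained cells, a viability dye and ideally a dCas9-KRAB control, whose silencing should fade.

Your main number is the percentage CD81-negative on day 28 divided by that on day 10. Compare each treatment with its matched control, using transfections as the replicates. Also plot retention against cumulative doublings, because slower division can masquerade as better memory.

CRISPRoff silencing can last for months, so all the arms may stay flat. A well given roughly 0.5 µM decitabine for three days will check that you can detect reactivation. Freeze spare cells at baseline and at the end so that you can extend the experiment.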